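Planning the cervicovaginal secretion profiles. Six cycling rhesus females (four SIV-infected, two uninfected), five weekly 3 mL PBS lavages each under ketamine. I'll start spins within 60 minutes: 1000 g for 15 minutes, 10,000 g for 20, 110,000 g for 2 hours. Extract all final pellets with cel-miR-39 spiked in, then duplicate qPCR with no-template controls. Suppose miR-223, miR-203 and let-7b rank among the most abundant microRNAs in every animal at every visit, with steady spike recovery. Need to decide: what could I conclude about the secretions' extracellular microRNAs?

The first two spins remove cells and debris, leaving small vesicles and other particles for the final pellet. Steady cel-miR-39 recovery indicates consistent extraction, and clean no-template controls would exclude contaminated PCR reagents.

Could menstrual or sampling blood produce this ranking? Menses would touch only one or two of five weekly visits, and sampling trauma would be sporadic, whereas these three rank highly in all 30 lavages. Intact red cells also leave in the prompt first spin. Lysed ones could add let-7b to an occasional sample, along with miR-451a and miR-16, but that cannot explain its rank at every other visit. Moreover, miR-203 fits squamous epithelium, and miR-223 fits the neutrophils normally present there. Blood does not change the reading.

I could conclude that miR-223, miR-203 and let-7b are consistently among the most abundant assayed microRNAs in the pelletable extracellular fraction of these animals' cervicovaginal secretions, across roughly one cycle and in both infected and uninfected females.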